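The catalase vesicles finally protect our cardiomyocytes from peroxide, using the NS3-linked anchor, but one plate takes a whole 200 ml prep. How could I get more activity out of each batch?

I'd first try to get more activity from the catalase you already load, since overexpressed catalase can be short of haem, and shrink the assay at the same time. Measure peroxide breakdown at 240 nm in Triton-lysed vesicles, using about 10 mM peroxide at pH 7, and compare activity per blot signal with a catalase standard. Then work through these in 20 to 30 ml cultures.

1. If specific activity is low, give producers 2 to 10 µM hemin or 0.1 to 0.5 mM 5-aminolevulinic acid during expression. Co-expressing some untethered catalase may also help, because free subunits can join anchored ones in tetramers. Include equally supplemented control vesicles, since haem carryover can itself induce protection.
2. If little catalase is loaded, check whether its C-terminal peroxisomal targeting signal is still exposed, and remove it if so. Free catalase in the producers is not itself a reason to add an NS3 inhibitor, since cleavage is usually slow enough for some fusion to load intact.
3. If vesicle catalase is mostly full length, leave any inhibitor out of production. Cargo loaded under it tends to stay tethered, and warming purified vesicles is unlikely to release more. If you are already drug-free, try a DnaB mini-intein modified for C-terminal cleavage. Compare free catalase and protection per particle.
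4. If purification recovers little of the particle-associated activity, replace pelleting with 100 kDa ultrafiltration or tangential flow followed by SEC. Collect twice, around 48 and 96 hours, if viability holds. Dense suspension HEK293 culture is the next step for a larger gain.
5. If the vesicles are active but you still need large doses, endosomal escape is probably limiting. A little VSV-G in the producers can help considerably, but check cardiomyocyte viability and beating.

The quickest saving may be at the plate. Run a twofold dilution series in half-area 96-well or 384-well plates, dosing in minimal volume, since you may be above saturation. Wash before adding peroxide so that you optimise cell-associated protection rather than breakdown in the medium.

Store single-use aliquots at −80°C in low-binding tubes with 25 mM trehalose and 0.2% albumin, and dose by catalase units so batches are comparable.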